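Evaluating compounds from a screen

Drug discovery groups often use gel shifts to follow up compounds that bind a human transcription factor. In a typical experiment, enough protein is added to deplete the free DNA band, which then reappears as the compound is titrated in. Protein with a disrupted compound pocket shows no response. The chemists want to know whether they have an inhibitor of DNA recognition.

A compound that only prevents nonspecific protein-DNA precipitation gives this same pattern, including the mutant result, since it too must occupy the pocket. Therefore, measure free DNA, soluble complex, smear, and well signal separately against a DNA-only lane, counting any shortfall as missing. Inhibition drains the complex, whereas solubilization recovers trapped or missing DNA. Then determine Kd in centrifuged solution, under conditions where little pellets. Call the compound an inhibitor only if Kd rises clearly beyond replicate scatter and the effect of a nonbinding analogue.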